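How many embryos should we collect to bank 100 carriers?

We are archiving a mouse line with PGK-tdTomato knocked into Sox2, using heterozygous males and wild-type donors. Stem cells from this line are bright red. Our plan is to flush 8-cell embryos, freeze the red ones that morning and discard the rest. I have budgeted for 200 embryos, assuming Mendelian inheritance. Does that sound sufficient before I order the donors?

Those 200 embryos should contain about 100 carriers, but your screen could discard nearly all of them. A knocked-in PGK reporter can become visible when its host gene starts strong zygotic expression. That is around the 8-cell stage for Pou5f1, but the blastocyst stage for Sox2. Your stem cells already express Sox2 strongly, and maternal SOX2 in early embryos says nothing about reporter onset.

Budget with N = 100/(t × d), where t is transmission, here 0.5, and d is the fraction of carriers visible when you sort. At eight cells, assume d is near zero, so extra donors will not help. Once d approaches one, you need about 200, plus an allowance for losses.

Clean sorting may have to wait until about day 4.5. If you want to freeze 8-cell embryos, bank them all unsorted and screen after thawing and culture.

The timing evidence is qualitative and covers only two loci, so follow some embryos individually beside wild types and genotype them to measure d. At a suitable sorting stage, about half should be red.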